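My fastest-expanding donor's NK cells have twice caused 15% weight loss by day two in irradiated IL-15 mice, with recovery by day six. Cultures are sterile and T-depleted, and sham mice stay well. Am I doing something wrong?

Probably not. This looks like a transient cytokine reaction to a particularly active donor's cells, amplified by irradiation. Early onset with full recovery argues against GVHD, and healthy shams make irradiation alone unlikely. Still, 15% is at or near many humane endpoints and could confound an efficacy study, so I would adjust before repeating it.

First, wash the cells and rest them in serum-containing medium without cytokines for the final two to four days, starting with 48 hours. Cells taken straight from expansion are still highly activated. Resting lets that subside, and host IL-15 sustains them after transfer. Grow spare cells, wash three times at harvest and confirm that CD69 has fallen and they still kill. Fast growers can also exhaust their medium and bring more debris with them, so keep them near 0.5 to 1 million per mL and inject a filtered suspension that is over 90% viable.

Resting may not be enough for every donor, so pilot three or four mice each on a rested full dose, a rested half dose and a well-tolerated donor. Measure plasma human IFN-gamma and TNF and mouse IL-6 at about 24 hours. Levels that track weight loss would support the explanation. If the dip remains above 10%, rest for the full four days, and leave about four days after irradiation or omit it, since IL-15 mice often support NK cells without it. You can also halve the dose or split it into two injections three or four days apart, though either may reduce engraftment. Also run a mycoplasma test if your sterility screen doesn't include one.

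Weigh daily through the first week, twice daily around the low point, and provide wet food and warmth from the day of injection, with stopping criteria agreed with your vet. Labored breathing or failure to rebound needs prompt attention, while a second decline after two to four weeks should prompt a check for T cell outgrowth.

I would keep the donor if these changes work, since this variation is part of the biology. Just use the same revised dose and preparation for every donor you compare.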